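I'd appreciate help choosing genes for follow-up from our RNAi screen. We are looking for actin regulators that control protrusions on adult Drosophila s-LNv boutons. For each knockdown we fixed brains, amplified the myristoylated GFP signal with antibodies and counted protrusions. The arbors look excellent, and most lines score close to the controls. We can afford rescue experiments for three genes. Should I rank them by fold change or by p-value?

Hold off on ranking, because these counts may conceal your best candidates. In life, these boutons carry numerous fine filopodia, which are lost during fixation even when the arbor looks excellent. A knockdown that abolishes them could therefore score like a control. Antibody amplification cannot recover missing structures, and you should not assume stronger fixation will save them.

Remeasure your candidates, including the apparent negatives, without fixative, detergent or mounting medium. Dissect one brain in physiological saline, secure it on poly-lysine glass with its posterior face towards the objective, and capture native GFP quickly at low laser power. Start with a limit of about 15 minutes from dissection, and shorten it if repeated pilot stacks show earlier beading, swelling or drifting counts.

Interleave knockdowns and controls at the same circadian time over several days. Hold reporter, copy number and temperature constant, since membrane labels and warmth may themselves change remodelling. If you warm flies to strengthen RNAi, warm the controls too.

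Count filopodia blind, per bouton and per terminal. Then choose your three genes by effect size and its uncertainty, using brains as replicates.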